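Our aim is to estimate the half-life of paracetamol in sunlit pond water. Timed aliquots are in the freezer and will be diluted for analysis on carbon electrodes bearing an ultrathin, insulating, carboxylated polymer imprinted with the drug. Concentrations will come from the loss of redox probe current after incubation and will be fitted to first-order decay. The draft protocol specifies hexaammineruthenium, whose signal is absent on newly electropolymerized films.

Use ferricyanide as the starting probe, and verify that extracted films pass a distinct current well below that of bare carbon. Template removal thins and loosens the coating, so hexaammineruthenium can go from fully excluded to almost unhindered and overlook bound drug. A flat time course could then be mistaken for persistence. Because this ranking may not transfer between polymers, test both probes with standards and non-imprinted controls before thawing samples. Calculate fractional suppression as (extracted peak − incubated peak)/extracted peak, calibrate against log concentration, and only then fit the decay.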